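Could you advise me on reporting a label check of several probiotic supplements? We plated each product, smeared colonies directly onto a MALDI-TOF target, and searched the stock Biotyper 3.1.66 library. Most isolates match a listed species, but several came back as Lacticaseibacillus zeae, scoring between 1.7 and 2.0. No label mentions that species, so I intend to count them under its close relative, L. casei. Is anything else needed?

Those isolates are most likely L. rhamnosus, so test for that before counting them. L. casei is tempting because it has only one reference spectrum, while L. rhamnosus has thirteen and seems bound to match itself. Yet with direct smears and this library, roughly a quarter of L. rhamnosus isolates may be called L. zeae.

Inspect the ranked matches and respot weak isolates with 70% formic acid. A near tie between L. casei and L. zeae at about 2.2 would tentatively favor L. casei.

For the weak matches, run PCR with L. rhamnosus primers known to exclude L. zeae and L. casei. Use those two species and L. paracasei as negative controls, with L. rhamnosus as the positive. Confirm positives with an independent assay. If amplifiable DNA tests negative, try L. casei and L. paracasei assays, followed by housekeeping gene or genome sequencing.

The evidence for this pattern comes from one laboratory, so rename your isolates and judge the labels only after confirmation.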